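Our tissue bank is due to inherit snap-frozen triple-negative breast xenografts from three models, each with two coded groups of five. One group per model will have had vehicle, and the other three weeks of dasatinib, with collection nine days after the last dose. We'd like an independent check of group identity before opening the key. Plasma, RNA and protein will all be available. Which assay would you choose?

Best answer: You're trying to detect a prolonged exposure after the agent has left circulation. It's easy to assume that its effects left with it, yet tissue can retain a record that blood doesn't. Your plasma will probably be blank in both groups, which could lead you to declare them indistinguishable. RNA sequencing may likewise offer no response common to the models.

Use the protein. For reasons still unknown, a weeks-long dasatinib course can leave its targets less phosphorylated for one to three weeks.

Tag the peptides isobarically, enrich by phosphotyrosine antibody followed by metal affinity, and normalize to the immunoprecipitation supernatant's channel medians. Within each model, look for the group in which Src family kinases, tensin, annexin, DDR1 and ephrin receptors are jointly lower. This isn't a validated identity test, so record that group as probably treated, and then compare with the key.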